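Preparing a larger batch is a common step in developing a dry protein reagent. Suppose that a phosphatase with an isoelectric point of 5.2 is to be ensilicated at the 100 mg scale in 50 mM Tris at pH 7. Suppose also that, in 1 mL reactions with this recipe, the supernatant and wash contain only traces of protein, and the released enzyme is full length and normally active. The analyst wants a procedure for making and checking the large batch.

Protein that escapes the silica remains in the surrounding liquid, so assays of the supernatant and wash show whether capture has occurred. The appearance of a precipitate cannot settle this.

The distinction matters because an acidic protein can give essentially no filterable powder in Tris at pH 7, as is known for an acidic antigen and its fusion to a basic domain. When Tris leaves substantial protein behind, the next choice is 50 mM glycine at pH 7.4. Here, however, the liquids are nearly free of protein, and the enzyme comes back intact and active. A low isoelectric point is only a warning sign, and these measurements answer it. The standard procedure applies.

1. Prepare 100 mL of phosphatase at 1 mg/mL in 50 mM Tris at pH 7. Reserve a small sample as a reference for concentration, integrity and activity.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50, which is 2 mL for this batch. Measure the pH, make sure it reproduces that of the small reactions, and allow one hour.
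3. Pass a small portion through a 0.7 µm filter to confirm that the particles are retained. Then collect the remainder, assaying the filtrate against standards made in the same buffer.
4. Dry the retained material for 24–48 hours and weigh it.
5. Release 1 mg of powder for one hour, starting with 0.5 mL of 50 mM Tris at pH 7 and 0.5 mL of 190 mM sodium fluoride at pH 2.9. Handle acidified fluoride with hydrofluoric acid precautions.
6. Exchange the buffer and measure the protein. Multiply the amount released per milligram by the total powder mass, and compare this with the input.
7. Compare the released enzyme with the reference on a gel and in an activity assay.

Tris is the right buffer for any protein that it captures and that is released intact, whatever the isoelectric point. Make the 100 mg batch in Tris.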